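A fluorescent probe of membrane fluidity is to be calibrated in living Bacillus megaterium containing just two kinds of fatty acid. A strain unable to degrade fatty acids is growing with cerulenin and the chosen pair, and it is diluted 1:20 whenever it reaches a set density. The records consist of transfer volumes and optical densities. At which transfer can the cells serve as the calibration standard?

Let f be the native fraction of chains. Twentyfold regrowth gives f(next) = f/20 + s, where s is newly made native material as a fraction of the final total. Two transfers leave 0.25% only if s is zero, which optical density cannot establish. Therefore, measure unsupplied native chains by GC/MS at each transfer until they meet your tolerance. Include a cerulenin culture without fatty acids, whose growth would expose failed inhibition. Bacillus subtilis can need five to eight transfers to clear and adapt. Residual synthesis is an unproven explanation, and your species may differ.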